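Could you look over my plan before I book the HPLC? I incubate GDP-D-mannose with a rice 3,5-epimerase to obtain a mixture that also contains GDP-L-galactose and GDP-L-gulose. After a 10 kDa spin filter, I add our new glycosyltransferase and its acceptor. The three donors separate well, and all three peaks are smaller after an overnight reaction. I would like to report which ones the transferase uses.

Most people would start by counting each shrinking peak as a donor. However, epimerase activity can survive a spin filter and keep refilling the true donor from the others, so a strictly specific transferase could empty all three peaks.

First, add fresh GDP-mannose to some filtrate, omit the transferase, and leave it overnight. If the added material epimerises, remove the activity another way, confirm that the sugars survive, and retest. Unspiked filtrate tells you nothing, because it is already at equilibrium. Filter failure has been inferred in only one system, so this check decides your case.

Next, identify the glycosylated products, sampling from the first minutes onward. Three accepted donors should normally give three products, whereas a single product suggests interconversion, provided nothing comigrates. Also offer GDP-mannose that has never met epimerase, and the other donors purified if possible. Match donor loss to product gain against a control without transferase, since these donors can decay to GDP.

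Name a donor only when interconversion cannot explain its consumption. Until then, write that at least one is accepted.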